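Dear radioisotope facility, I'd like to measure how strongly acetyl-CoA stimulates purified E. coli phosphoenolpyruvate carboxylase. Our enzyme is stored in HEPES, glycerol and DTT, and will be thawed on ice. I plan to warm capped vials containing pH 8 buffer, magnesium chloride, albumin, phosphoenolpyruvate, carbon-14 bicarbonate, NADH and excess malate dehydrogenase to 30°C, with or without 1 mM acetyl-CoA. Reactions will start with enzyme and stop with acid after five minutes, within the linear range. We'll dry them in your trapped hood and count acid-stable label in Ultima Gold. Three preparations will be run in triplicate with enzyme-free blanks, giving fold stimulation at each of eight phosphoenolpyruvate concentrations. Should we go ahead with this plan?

Acetyl-CoA can stimulate this enzyme many times over, so the activated vials are where supplies would fail first. Each carbon fixed consumes one phosphoenolpyruvate, one bicarbonate and one NADH. Exhausting a substrate would slow fixation, while exhausting NADH would leave label in unstable oxaloacetate, and either would understate stimulation. However, five minutes is stated to be within the linear range, and excess malate dehydrogenase should capture oxaloacetate within seconds, well before much decomposes.

The activator must also last. DTT can attack thioesters at pH 8, but it arrives only with the enzyme. Assuming roughly 1 mM in the stock and a dilution of twentyfold or more, about 50 µM at most would face 1 mM acetyl-CoA. Little activator could be lost, and spontaneous hydrolysis is far slower than the assay. Glycerol can influence activity, but it is similarly diluted and equal in both conditions.

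Escape of label before the stop should be small, since only about two percent of the dissolved inorganic carbon is carbon dioxide at pH 8 and the vials are capped. Acid then drives unused label into the trap, while malate remains. Enzyme-free blanks measure the residual background, which matters most for unstimulated reactions at low phosphoenolpyruvate. Once taken up in water in the usual way, the small residue is compatible with Ultima Gold. Both conditions contain nearly identical salt, acid and protein, so counting efficiency should largely cancel in the ratio.

Finally, acetyl-CoA raises the apparent affinity for phosphoenolpyruvate, so stimulation should shrink as substrate approaches saturation. A single concentration could mislead, but reporting eight separately captures that dependence.

The risks of depletion, activator loss and unequal recovery all appear low, and confidence in the design is fairly high. Go ahead as planned.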